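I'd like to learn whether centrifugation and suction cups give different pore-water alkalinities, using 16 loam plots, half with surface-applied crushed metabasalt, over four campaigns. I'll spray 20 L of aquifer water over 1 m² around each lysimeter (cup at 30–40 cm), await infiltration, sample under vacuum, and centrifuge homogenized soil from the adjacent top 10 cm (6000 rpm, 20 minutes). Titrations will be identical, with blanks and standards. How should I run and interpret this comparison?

Centrifuge soil from 30–40 cm, matching the cups. As planned, you could not attribute a difference to extraction method, because method and depth change together.

That would be harmless if alkalinity were uniform down the profile, but this is unlikely. The metabasalt dissolves at the surface, while soil CO₂, cation exchange and any carbonates vary with depth. Your 20 L is also only 20 mm of water, enough to fill roughly 5–10 cm of loam at field capacity. The centrifuged sample may therefore be largely aquifer water, while the cup collects more of the older soil solution. Control plots cannot correct for this, since the amendment itself changes the gradient, and identical titrations only address analytical error.

At each campaign, core at cup depth during the vacuum collection, within the wetted area but far enough away to leave the cup undisturbed. Centrifuge promptly, and titrate the aquifer water too. Analyse the paired differences by treatment, with plots as replicates and campaigns as repeated measures. Keep any topsoil samples as a separate depth comparison.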